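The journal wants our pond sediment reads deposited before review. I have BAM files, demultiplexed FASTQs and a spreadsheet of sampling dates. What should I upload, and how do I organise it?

Upload the demultiplexed FASTQs, one per sample or a pair if paired-end, to NCBI's Sequence Read Archive (SRA). Use the reads from before your own filtering or denoising. The spreadsheet becomes the sample metadata, and the BAMs can stay in your archive unless they hold something readers need, such as methylation calls.

1. Start a Sequence Read Archive submission in the NCBI Submission Portal. It lets you create one BioProject for the study, and the samples, along the way.
2. Register one BioSample per physical sample. For amplicons, choose the MIMARKS survey sediment package, with "freshwater sediment metagenome" as the organism. For shotgun data, use MIMS.
3. Expand your spreadsheet to fit the template, with dates as YYYY-MM-DD, country, coordinates, depth, elevation and the environmental descriptors. Use "not collected" for missing values. Add a core or replicate column, because samples differing only in name are rejected as duplicates.
4. Complete the SRA metadata sheet with one row per library, giving the sample name, instrument, layout and exact filenames. For amplicons, the strategy is AMPLICON, the source METAGENOMIC and the selection PCR. Name the target region and primers in the design description.
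5. Include your blanks and mock communities as separate, clearly labelled samples.
6. Gzip the FASTQs, name them to match the manuscript's sample IDs, and upload through the browser, or by FTP or Aspera for large sets.
7. Choose a release date, and cite the BioProject accession, beginning PRJNA, in your data availability statement.

Accessions usually arrive within a few days. You can keep the data private until publication and generate a reviewer link, but that shows metadata only, so release the reads now if the journal wants reviewers to download them.

The European Nucleotide Archive is equally acceptable if your institution prefers it, and you only need one of the two. Abundance tables and scripts belong in Zenodo or a similar repository, with a table linking sample IDs to accessions.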